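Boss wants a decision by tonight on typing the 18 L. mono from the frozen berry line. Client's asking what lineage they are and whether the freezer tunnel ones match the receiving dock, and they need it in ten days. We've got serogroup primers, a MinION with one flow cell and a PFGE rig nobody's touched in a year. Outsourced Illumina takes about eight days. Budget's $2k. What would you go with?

I'd outsource Illumina sequencing for all 18 and ship tomorrow. It answers both questions, with the resolution to defend a match between tunnel and dock. At roughly $60 to $100 per genome, expect $1,100 to $1,800 before shipping. Get the price and delivery date in writing, and check that eight days means calendar days, because eight working days plus shipping misses your deadline.

Send DNA if you can extract it promptly, since that avoids shipping live pathogens. Start broths from purified single colonies tonight, include lysozyme or bead beating, and aim for at least 20 ng/µL by Qubit in 30 to 50 µL, or the provider's specification. Ask for 2 x 150 bp reads at 50x or better, and keep backup aliquots.

Set up the analysis on public reads while you wait. MLST and placement against references from all four lineages give you lineage, and cgMLST gives you the comparison. Seven or fewer allele differences on the Pasteur scheme is the usual cluster cutoff. Follow up close pairs with SNP analysis, where about 20 or fewer supports a recent common source. Tell the client that a match alone won't show which way the contamination moved.

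The MinION becomes my first choice if the provider can't commit, provided you have an R10.4.1 flow cell, a barcoding kit and someone comfortable with the analysis. One healthy cell can cover 18 genomes at 50x in two to three days. Use super-accuracy basecalling and treat close calls cautiously, since methylation-related errors can inflate distances in some Listeria strains. Check the pore count tonight so you know whether that fallback exists.

Serogroup PCR is worth running for an early update. Different serogroups argue against a match, but a shared one proves little and only suggests lineage. IIb usually means lineage I, but some lineage III strains carry the same marker, ORF2819, so report lineage as unconfirmed until the sequences are back. I'd skip PFGE, which could take most of your ten days to revive and would still give a weaker answer.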